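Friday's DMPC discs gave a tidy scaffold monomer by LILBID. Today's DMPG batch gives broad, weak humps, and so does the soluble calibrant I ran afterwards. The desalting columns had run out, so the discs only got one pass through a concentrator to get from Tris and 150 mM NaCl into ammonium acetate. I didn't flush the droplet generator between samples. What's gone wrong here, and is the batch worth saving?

My best bet is leftover salt, which then carried over in the droplet generator and spoiled the calibrant. The batch is very likely worth saving. A single tenfold concentration and dilution leaves about 15 mM NaCl plus Tris, enough to broaden and weaken the peaks. DMPG itself can't explain a bad calibrant, and it usually behaves well in LILBID.

Flush the generator and feed line with several volumes of filtered ultrapure water, then ammonium acetate, and run a fresh calibrant aliquot before any more discs go in.

- If the calibrant is sharp again, carryover was the problem, and the discs need a proper exchange.
- If it stays broad and the droplets wander or throw satellites, suspect a deposit or bubble in the nozzle. Clean it according to the manufacturer's instructions and reprime with degassed buffer.
- If the droplets are steady but the signal is still poor, check laser energy, droplet overlap and extraction delay against Friday's settings.

To rescue the discs, do four or five more tenfold exchanges into the ammonium acetate you used on Friday, ideally around pH 7. Use a rinsed 30 or 50 kDa concentrator, mix between spins, and avoid going down to the dead volume, where discs tend to aggregate. If recovery is poor, dialyse overnight against about 1,000 volumes with two changes. SEC directly into ammonium acetate is another good option if you can tolerate the dilution, and it checks disc integrity too.

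Spin the sample for 10 minutes at about 15,000 g before loading, and match Friday's concentration. Run calibrant, any remaining Friday discs, the DMPG batch and calibrant again, flushing between each. If only the DMPG batch still looks bad, check it by SEC and keep the main disc peak. I'd only remake it if most of the material has moved to the void or fallen apart.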